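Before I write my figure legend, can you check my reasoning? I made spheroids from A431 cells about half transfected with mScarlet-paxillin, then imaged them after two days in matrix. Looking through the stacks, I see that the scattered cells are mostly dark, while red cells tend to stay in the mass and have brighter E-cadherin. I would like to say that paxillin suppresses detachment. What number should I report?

Hold off on that claim, because you could get the same images if paxillin transfection promoted detachment. Red cells may loosen their dark neighbors and so look stable beside them.

Repeat the experiment alongside separate mScarlet-only spheroids of equal size and transfection rate. Count every cell, noting its color and whether it is inside, at the edge or detached. Your headline number is the detached fraction of all cells in paxillin spheroids minus that fraction in mScarlet-only spheroids. A value reliably above zero across independent transfections means that detachment increased, whichever cells left.

Then subtract dark from dark and red from red across the two conditions to locate the response. Handle E-cadherin likewise, at matching positions and settings, since your red cells may only look bright because the dark ones have faded.

The case for effects on neighbors is still tentative, and your dark escapers could be former expressers. Before claiming one, add dye-labeled, never-transfected cells to both kinds of spheroid and compare how often they leave.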